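Is a test fair simply because everyone takes the same one? Consider sensors built from short DNA strands that change shape on catching a molecule. A strand can give no signal at one temperature and a clear one at another, probably because warmth alters its starting shape. A single-temperature screen may reject it.

Or consider making protein in fish eggs. Two genetic constructs that tie when injected at the customary site, the cytoplasm, can separate widely when injected into the yolk. In both examples, the setting helps to write the verdict.

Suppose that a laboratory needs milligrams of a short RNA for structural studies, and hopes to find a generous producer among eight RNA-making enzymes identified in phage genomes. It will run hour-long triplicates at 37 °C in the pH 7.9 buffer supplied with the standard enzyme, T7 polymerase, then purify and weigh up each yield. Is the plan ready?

The plan tests strangers under conditions tuned for the incumbent, and whichever is furthest from its comfort zone will be most underrated. Acidity here does what temperature and injection site did above, so the laboratory might discard its best supplier. One change is needed first.

Some of these phage enzymes work best in a narrow band near pH 6.5, and the standard buffer can understate their output two- to sixfold. The evidence covers few enzymes and offers no mechanism, but it shows that testing down to pH 7.0 can still miss most of the benefit. Put pH 6.5 in the first round, using 40 mM MES, because the usual Tris buffers poorly there. Run HEPES at pH 7.5 alongside, and compare each enzyme's best yield of intact RNA.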